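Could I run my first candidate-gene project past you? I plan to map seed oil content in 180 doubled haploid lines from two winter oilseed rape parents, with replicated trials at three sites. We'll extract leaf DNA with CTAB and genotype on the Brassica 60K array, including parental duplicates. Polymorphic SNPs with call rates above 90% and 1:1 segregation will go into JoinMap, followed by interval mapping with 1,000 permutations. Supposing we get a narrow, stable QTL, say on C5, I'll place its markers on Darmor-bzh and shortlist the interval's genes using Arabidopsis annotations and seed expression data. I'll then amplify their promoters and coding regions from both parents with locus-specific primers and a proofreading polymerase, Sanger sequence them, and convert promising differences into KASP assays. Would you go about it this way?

The mapping stage is well matched to the trait, since 180 doubled haploids at three sites should detect moderate or large oil QTL. Array probes can confuse the A and C subgenomes, but your segregation filter and linkage map should expose most troublesome markers. Locus-specific primers address the same difficulty during amplification, and proofreading makes polymerase errors a minor concern.

The weaker step is treating the Darmor-bzh interval as an inventory of your parents' genes. Oilseed rape lines commonly differ by insertions, deletions, duplications and exchanges between homoeologous chromosomes, such as A5 and C5. A gene affecting oil could be present in one parent yet absent from the reference, even though all three are winter types. It would never reach your shortlist, however narrow and stable the QTL.

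Sanger sequencing would not reliably rescue this. An extra copy can give a normal trace, while a deletion resembles a failed PCR. Your call-rate filter may also remove the clue, because markers deleted in one parent fail in about half the lines. Meanwhile, you would probably find plausible SNPs in neighbouring genes, and their KASP assays would track oil content simply through linkage. You could therefore obtain useful selection markers and an apparently convincing candidate without ever examining the responsible difference.

I would keep the mapping as planned and make one change before shortlisting: once the QTL is established, sequence both parents with long reads and assemble the interval between its flanking markers, together with the homoeologous region. Compare gene content and copy number, then build your shortlist and primers from those parental sequences. I cannot tell whether structural variation will underlie your particular QTL, but I am fairly confident that it is common enough in this crop to make reliance on one reference a substantial risk.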